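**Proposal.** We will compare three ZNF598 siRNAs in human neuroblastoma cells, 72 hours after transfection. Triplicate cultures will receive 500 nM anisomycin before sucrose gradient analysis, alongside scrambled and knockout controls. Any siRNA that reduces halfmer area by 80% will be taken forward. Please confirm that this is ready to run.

**Review.** Your threshold assumes that everything sedimenting in one window comes from one reaction. Unrelated species can share a window and keep it filled when the reaction stops. In gels used to select self-cleaving DNA, for example, folded but uncut strands can pass for product.

Your intended product is the remnant of a split ribosome, but anisomycin-induced halfmers survive ZNF598 knockout, possibly because some are stalled initiation complexes. Even a perfect siRNA could fail your test.

Please revise the score first. ZNF598 loss restrains the shift from polysomes into both 60S and 80S, so integrate all three as fractions of ribosomal absorbance and report halfmers apart. Add unstressed cultures for every condition, and calculate each drug-induced change. Set the scrambled response to 0% inhibition and the measured knockout response to 100%, then average the measurements that clearly distinguish those controls.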